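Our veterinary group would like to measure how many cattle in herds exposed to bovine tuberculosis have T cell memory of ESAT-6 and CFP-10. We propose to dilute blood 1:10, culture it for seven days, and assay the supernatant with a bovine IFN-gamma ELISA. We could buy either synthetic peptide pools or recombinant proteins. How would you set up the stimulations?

Start with the proteins at 5 µg/mL. In healthy exposed humans, pools of these antigens work in overnight ELISpot but usually give little or no IFN-gamma in week-long diluted blood, where proteins give far more. That gap isn't established for cattle, and even human results differ by lab. So first compare both formats in a few known reactors and unexposed animals, adding an irrelevant protein with matching endotoxin, and confirm that the pools work overnight. Once the controls are clean, survey the herds with protein unless the peptides also deliver at day 7.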